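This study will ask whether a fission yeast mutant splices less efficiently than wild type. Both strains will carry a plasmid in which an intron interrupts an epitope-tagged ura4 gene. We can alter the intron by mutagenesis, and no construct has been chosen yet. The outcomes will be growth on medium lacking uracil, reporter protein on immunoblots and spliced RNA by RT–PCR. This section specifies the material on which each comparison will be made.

We will choose the reporter separately for each assay, after testing a graded series of branchpoint-to-3′-splice-site spacings in both strains. Growth will be scored with a weak reporter that supports wild type but not the mutant. Such a construct can give little spliced product even in wild type, which would obscure the defect on a blot. Protein will therefore be compared using an intermediate reporter that gives a clear wild-type band and a weaker mutant band, even if both strains grow with it. RT–PCR will start with that same intermediate reporter.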